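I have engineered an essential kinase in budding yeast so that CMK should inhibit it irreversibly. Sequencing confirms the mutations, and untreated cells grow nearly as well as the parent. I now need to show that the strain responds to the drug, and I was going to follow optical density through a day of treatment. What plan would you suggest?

Spot dilute cells on agar containing 10 µM CMK. Use matched threefold dilutions of mutant and parent, with 0.1% DMSO control plates. After two to three days at 30°C, CMK should suppress only the mutant. Plates can maintain inhibition throughout, whereas liquid cultures may begin recovering within one cell cycle and appear insensitive. For liquid work, measure substrate phosphorylation about 15 minutes after adding 20 µM CMK, or try redosing every 20–30 minutes with immunoblot confirmation. Not every lab sees this pattern, so compare both formats for your kinase.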